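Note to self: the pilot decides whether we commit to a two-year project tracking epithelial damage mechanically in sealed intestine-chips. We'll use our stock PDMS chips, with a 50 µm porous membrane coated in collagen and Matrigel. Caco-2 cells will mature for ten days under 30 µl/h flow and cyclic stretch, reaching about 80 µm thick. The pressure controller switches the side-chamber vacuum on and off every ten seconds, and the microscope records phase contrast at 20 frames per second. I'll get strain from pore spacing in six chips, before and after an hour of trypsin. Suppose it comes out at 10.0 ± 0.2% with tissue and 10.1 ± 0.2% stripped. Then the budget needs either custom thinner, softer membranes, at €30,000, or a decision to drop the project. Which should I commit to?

The first question is whether those strains should have differed. Taking typical moduli of 1 MPa for PDMS and 1 to 10 kPa for epithelium, modulus times thickness gives 50 N/m for the membrane and 0.08 to 0.8 N/m for the tissue. Stripping should then move a 10% strain by at most about 0.02 to 0.16 percentage points. Your result fits that, so it says little against the tissue having measurable mechanics.

Trypsin digests the coating as well as releasing cells, but that should enlarge the difference, not hide it. Incomplete stripping could hide it, although 80 µm of remaining tissue would be obvious in phase contrast. Flow at 30 µl/h should add a negligible load compared with the stretch.

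Would softer membranes help? The side walls transmit the vacuum, but they are also springs in their own right. As the membrane softens, they increasingly dictate the displacement, so €30,000 could buy a strain that still barely responds to the cells.

The controller also does more than set the strain. By switching abruptly, it applies a step test every ten seconds, and the camera samples the response every 50 ms. Pore spacing at the plateau discards all of that. PDMS is predominantly elastic, while living tissue dissipates energy and resists fast deformation more than slow, so tissue could alter the rise and recoil while leaving the endpoint nearly unchanged, though results on this differ between labs. Ten minutes of recording contains 30 full cycles, and averaging paired traces can resolve shifts smaller than one frame. The effect may still be too small, or be swamped by the time taken to evacuate the chambers, but the plateau values cannot tell you that.

I would commit to neither the purchase nor cancellation on those numbers, and make the pilot's deciding measurement the cycle-averaged rise and relaxation in each stock chip before and after stripping. Leave the vacuum tubing untouched between recordings, since it affects the timing, and put a coated, cell-free chip through the same trypsin treatment. Proceed if the change is consistent across chips and comfortably exceeds that blank, leaving room to detect partial damage, and otherwise drop the project. I'm confident that the plateau is the wrong basis for deciding, but uncertain whether the transient will pass.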